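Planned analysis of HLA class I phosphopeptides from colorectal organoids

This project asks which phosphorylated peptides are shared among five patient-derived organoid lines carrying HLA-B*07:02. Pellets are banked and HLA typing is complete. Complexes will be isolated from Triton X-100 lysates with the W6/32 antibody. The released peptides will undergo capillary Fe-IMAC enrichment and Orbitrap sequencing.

The key decision is to purify the peptides by hydrophilic interaction chromatography (HILIC). With C18, residual Triton would accompany them and weaken ionization, and hydrophilic ligands could wash away, understating what the lines share.

Lysis buffer will be EDTA-free and contain 100 U/mL Benzonase with 2 mM MgCl₂, keeping DNA from blocking the capillary. Eluates will be spiked with phosphopeptide standards, dried, and taken up in 10 µL of 200 mM ammonium formate (pH 3), followed by 90 µL acetonitrile. Each will pass through an equilibrated tip holding 10 µL polyhydroxyethyl aspartamide. After one 100 µL wash with matching solvent, we will collect 2 × 100 µL of 50% acetonitrile/0.2% acetic acid.

Samples dried twice from methanol will undergo two esterifications under a fume hood in 80 µL anhydrous 3 M methanolic HCl, each capped at 15 minutes to curb side reactions. Following Fe-NTA enrichment, searches will specify +14.0157 Da on Asp, Glu, and C-termini.

HILIC's superiority has not been established for phosphopeptides, so our most plentiful line will be divided between both cleanups.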